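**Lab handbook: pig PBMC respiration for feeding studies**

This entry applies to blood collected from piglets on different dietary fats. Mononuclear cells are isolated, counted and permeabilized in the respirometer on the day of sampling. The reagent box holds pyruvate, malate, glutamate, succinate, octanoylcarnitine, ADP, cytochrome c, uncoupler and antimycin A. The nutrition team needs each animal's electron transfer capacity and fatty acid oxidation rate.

1. Determine capacity without octanoylcarnitine, because 0.5 mM can suppress uncoupled respiration in human PBMCs. Titrate uncoupler on pyruvate, malate, glutamate and succinate, then subtract antimycin-resistant flux.
2. Assess fat oxidation in another, coupled chamber so that other fuels cannot mask it. Add ADP, 0.1 mM malate, octanoylcarnitine and cytochrome c sequentially, and take the increase over malate alone.
3. Check pig cells by injecting octanoylcarnitine or vehicle at the uncoupled plateau, because the human evidence is thin and may not transfer. A larger drop than with vehicle suggests inhibition.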